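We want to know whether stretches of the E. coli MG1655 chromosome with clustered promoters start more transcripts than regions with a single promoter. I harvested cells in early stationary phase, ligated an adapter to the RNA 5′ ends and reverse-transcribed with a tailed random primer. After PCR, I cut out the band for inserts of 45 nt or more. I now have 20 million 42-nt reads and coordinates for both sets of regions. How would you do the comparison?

Make the comparison separately at each insert length, because the two sets may yield different kinds of product. Your band does not rule out short inserts. They can make up about half of such a library, and aligning raw reads end-to-end would penalize whichever regions produce them.

First, scan for the adapter introduced by your random primer's tail and draw a histogram of where it starts. Routine quality reports may overlook a custom tail. If it is scarce and almost all reads align whole, no rescue is needed.

Second, cut off that adapter, leave the first bases intact and log the remaining lengths. Run all reads, cut or not, through end-to-end alignment.

Third, take the failures and seek exact matches to ever shorter 5′ prefixes, one base at a time, setting each read aside when it matches. Errors and mispriming also end matches, so only a following adapter establishes a short insert.

Fourth, set the cutoff from 2G/4^k, the expected random hits for k bases. With G = 4.6 million, this is 35 at 9 nt and 0.035 at 14 nt. Start at 14–16 nt, tune with shuffled reads, and report anything shorter as provisional.

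Fifth, score each 5′ base by strand, using weight 1/n for n tied locations. Retain unique-only scores, and keep full-length reads, confirmed short inserts and other prefixes apart.

Sixth, confirm that the mapping gain fits the number of mappable adapter-containing reads and that the recovered ends pile up at established start sites.

Finally, calculate for each set and length:

Enrichment = (reads in the set / all mapped reads of that length) / (total length of the set / G).

Even coverage gives 1. Add non-promoter regions as controls, and recheck using unique reads, with adapter required for short ones. If clusters are enriched only in short inserts, do not call that productive transcription. Abortive initiation is possible but unproven, since very short matches are unreliable and random primers can bind inside longer RNAs.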